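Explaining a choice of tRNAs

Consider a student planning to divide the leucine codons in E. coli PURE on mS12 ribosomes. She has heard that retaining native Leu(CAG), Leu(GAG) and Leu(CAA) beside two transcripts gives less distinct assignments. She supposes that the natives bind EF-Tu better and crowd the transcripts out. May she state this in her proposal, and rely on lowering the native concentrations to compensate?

She may state the effect, but her explanation remains a hypothesis. Those three natives do increase codon sharing relative to a complete transcript set, despite the hyperaccurate ribosomes. They may be stronger competitors, or they may misread more whatever they compete against, and a role for EF-Tu is unproven. Uniformity alone is no cure, since five natives perform no better than the mixture. An altered ratio might work but would require its own measurement. Her proposal should therefore specify five precharged, unmodified transcripts, each at 5 µM, with mS12 ribosomes.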